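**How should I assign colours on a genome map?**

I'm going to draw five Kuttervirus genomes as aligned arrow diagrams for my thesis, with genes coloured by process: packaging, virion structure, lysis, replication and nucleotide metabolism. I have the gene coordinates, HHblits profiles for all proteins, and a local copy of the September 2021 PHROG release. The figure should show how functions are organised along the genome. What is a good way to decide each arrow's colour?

**Best answer**

Each colour asserts a function, whereas a database search only demonstrates kinship. If the matching family was given the wrong description, all its relatives acquire it, and the repetition looks like conserved biology.

On your map, phrog_800 would appear as an isolated packaging arrow in each genome carrying it. Its "terminase small subunit" label is probably an error. In Kuttervirus the usual terminase pair lies far off, while this gene adjoins nucleotide metabolism genes, including thymidylate synthase, and its product matches deoxynucleoside kinase structures.

Draft the colours from PHROG hits with probability of at least 80% and E-value of at most 1e-4. Then look for single roles drawn twice, read their neighbours, and compare every profile with pdb70 (probability above 80%, E-value below 1e-3, more than a small domain covered). Don't recolour on odd position alone, but do when duplication, neighbours and structure agree, however good the family hit. If your genomes show this for phrog_800, colour it as nucleotide metabolism, call it "putative deoxynucleoside kinase", and give the original label, release and evidence in the legend.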